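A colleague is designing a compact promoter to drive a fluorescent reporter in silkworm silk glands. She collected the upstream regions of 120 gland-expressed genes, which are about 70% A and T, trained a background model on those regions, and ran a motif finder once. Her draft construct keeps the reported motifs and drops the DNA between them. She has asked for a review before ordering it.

The order should wait, because the discarded DNA may contain AT-rich binding sites, such as homeodomain sites, that her model treated as unremarkable. She should rerun the finder against a genome-wide silkworm promoter background and retain candidates from both searches.

Composition is then dealt with separately. For each candidate, she should compare site counts with dinucleotide-preserving shuffles, proximal counts with an equally long neighboring upstream window, and conservation across moths inside versus outside sites. Elements significantly higher in all three, allowing for multiple testing, have the strongest claim to space in her construct.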